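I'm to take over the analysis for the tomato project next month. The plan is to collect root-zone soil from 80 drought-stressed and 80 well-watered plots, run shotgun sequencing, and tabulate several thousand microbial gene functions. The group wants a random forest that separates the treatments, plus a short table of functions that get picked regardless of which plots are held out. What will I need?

The usual route would be to rank by SHAP, cut at the knee, intersect across splits and trust a good AUC. The trouble is that AUC says nothing about whether anything will be left for my table. In human gut case-control data with up to a few hundred people, that route gives thinner consensus lists than Gini importance at about the same accuracy, and often no functions at all.

Soil lies outside that evidence, and the comparison doesn't come out alike in all labs. So Gini is my starting point, with a test built in.

I'll divide the plots 80/20 ten times. Each training set gets 20 forests, whose Gini scores I'll average and sort, largest first. Functions above the knee stay.

That's the moment for the test, while I still have those first forests. I'll get SHAP rankings from them and see how many functions are unanimous under each metric. I'll count once using their own knees and once using a common list length, in case the gap only reflects where the cuts fall. Since Gini is partial to variables with many distinct values, I'll also look at whether its additional picks are just those.

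Then I'll refit on what stays, for no more than five rounds, storing lists and median held-out AUC. The best-scoring round supplies the table, with columns for all ten splits, eight or more, and one or more. The unpruned AUC goes underneath, so we can see whether pruning helped.

If the table is tiny, I'll train on only the functions removed since round one. A high held-out AUC there would send me to an earlier round's list first.

The entries will be leads for follow-up, however many there are. I'm writing the pipeline around Gini and keeping it unless the soil data disagree.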